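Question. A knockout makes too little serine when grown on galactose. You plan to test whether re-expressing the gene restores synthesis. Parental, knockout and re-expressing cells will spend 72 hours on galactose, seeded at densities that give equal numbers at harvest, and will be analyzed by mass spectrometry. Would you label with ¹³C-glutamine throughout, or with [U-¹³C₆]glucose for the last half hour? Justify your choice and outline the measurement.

Model answer. Unequal growth is the obvious worry, but the seeding already matches cell numbers at harvest.

The real issue is whether a probe must belong to the conditions that produce a phenotype. A probe drawn from those conditions is of little use if it barely reaches the pathway, because product cannot be more heavily labeled than its source. An outside probe that arrives quickly can do better, provided that the reading is finished before the cells readapt.

In this experiment the source is 3-phosphoglycerate, and even 72 hours of glutamine labeling marks little of it. Serine signals would be weak in all three lines, narrowing the gap between parent and knockout within which rescue must be judged. A partial rescue could be overlooked.

Glucose is the better choice, even though the defect requires growth without it. A short pulse labels 3-phosphoglycerate strongly, while a block established on galactose can still be seen. Pilot the lowest effective dose, spike it into the existing medium without washing, and quench at least three wells per line at both 10 and 30 minutes. Correct for natural abundance and express M+3 as a fraction of M+0 through M+3. Rescue is indicated if precursor labeling is similar throughout, and phosphoserine and serine labeling is low in the knockout but approaches parental values on re-expression.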